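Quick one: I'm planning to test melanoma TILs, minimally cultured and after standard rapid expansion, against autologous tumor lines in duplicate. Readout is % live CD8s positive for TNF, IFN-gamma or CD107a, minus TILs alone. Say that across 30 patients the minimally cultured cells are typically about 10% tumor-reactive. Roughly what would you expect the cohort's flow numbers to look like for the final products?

Rapid expansion uses anti-CD3, irradiated feeders and high-dose IL-2 to grow T cells roughly a thousandfold in two weeks. The stimulus acts through CD3 regardless of antigen specificity, so tumor-reactive cells and bystanders both expand, and their descendants keep the same receptors. Your readout is a fraction of live CD8s, so neither total yield nor a change in the CD4:CD8 ratio directly moves it.

Could bystanders take over, or the reactive cells become too exhausted to score? Individual clones certainly grow unevenly, and some highly differentiated ones will lose ground. But a collapse across the cohort would require reactive cells to be at a large disadvantage in most patients. Your starting 10% have already grown out in IL-2 and still respond to tumor, and they usually comprise several clones. Expanded effectors also generally retain degranulation and IFN-gamma production, and a cell needs only one of your three markers to count. A modest downward drift is possible, but I wouldn't expect it to change the overall picture.

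So I'd expect the final products to be in the same ballpark, with typically around 10% of CD8s reactive after background subtraction, or a little under. As a rough guide, patients might range from 1% or less to 30% or more, with some pairs moving twofold or further in either direction, while strong starting cultures mostly give strong products.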